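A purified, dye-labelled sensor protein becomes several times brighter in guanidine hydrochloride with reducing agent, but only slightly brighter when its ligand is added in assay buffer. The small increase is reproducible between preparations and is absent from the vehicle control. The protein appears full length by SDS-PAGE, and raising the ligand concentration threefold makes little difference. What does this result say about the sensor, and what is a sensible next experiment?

The sensor most likely has a well-quenched dye and binds its ligand, but binding releases only a little of the quenching. The reproducible, vehicle-controlled increase looks real, and the plateau suggests saturation, so more ligand is unlikely to help. The denatured signal shows that there is room to improve, although ligand may never release all of it.

There are three explanations worth considering, in this order:

1. The dye remains near its quencher, usually a tryptophan, in the bound state. Moving the dye, changing its spacer or changing the dye itself is the remedy.
2. Only a small fraction of the protein is functional. Misfolded or aggregated molecules can be full length and quenched yet unresponsive. Size-exclusion purification or better folding conditions, including disulfide formation if needed, would help.
3. Much of the sensor is already occupied by a ligand carried through purification. This is mainly plausible if the expression system contains the ligand or an analogue, and calls for extensive dialysis or refolding.

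My next experiment would be to measure the fraction that binds. Incubate the sensor with excess immobilised ligand, alongside blank beads and a free-ligand competition control. Measure the input and unbound fractions after denaturing them identically, so quenching doesn't distort the comparison. Include free dye in both buffer and denaturant to check how much of the brightening is simply a solvent effect.

If most of the sensor is specifically captured, the protein is sound and the dye placement needs work. Make a small panel with two or three labelling sites or spacer lengths, and rank them by ligand response rather than by depth of quenching. Extra quenching from added tryptophans or a second dye helps only if binding releases it, so I wouldn't start there. If little is captured, address folding or occupancy before redesigning, provided the immobilised ligand is known to be bindable.

If the ligand can't be immobilised, run size exclusion and retest the monomer peak. A larger response there implicates aggregates, while an unchanged one makes the variant panel the sensible next step.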